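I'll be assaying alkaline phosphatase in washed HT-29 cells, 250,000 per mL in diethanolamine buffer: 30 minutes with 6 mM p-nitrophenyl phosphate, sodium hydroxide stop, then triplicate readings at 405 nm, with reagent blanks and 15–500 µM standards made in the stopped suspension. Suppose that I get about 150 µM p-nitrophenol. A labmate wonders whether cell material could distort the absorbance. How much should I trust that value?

I start from what this assay was designed for: clear solutions, such as diluted serum or purified enzyme, where light lost at 405 nm reflects nitrophenolate and the pH is high enough to keep it fully ionised. Diethanolamine and sodium hydroxide take care of the pH. A cell suspension isn't automatically clear, though, so your labmate's question is fair.

How much could the cells contribute? Washing removes phenol red and serum, HT-29 cells have no strong pigment, and 250,000 per mL is a thin suspension that the hydroxide will largely dissolve. I'd roughly estimate a residual absorbance of a few hundredths, perhaps 0.1 per centimetre. With an extinction coefficient near 18,000 per molar per centimetre, 150 µM product gives about 2.7 per centimetre. Even uncorrected, the cells would add only a few percent. More importantly, the standards are made in the stopped suspension, so they carry the same background and any effect on the slope. Reagent blanks cover spontaneous substrate hydrolysis.

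That large signal does make me think about the instrument's range. In a microplate with a path of roughly 0.3 cm, 150 µM reads about 0.8, which is comfortable, while the 500 µM standard reads about 2.7 and may flatten. In a 1 cm cuvette I'd dilute samples and standards alike. Either way, the standard curve will show where the response is linear, and I'd fit only that part.

So I'd trust the value as about 150 µM p-nitrophenol, within ordinary pipetting and calibration error. Cell material is very unlikely to distort it meaningfully, and I see no need for an extra clearing step. It represents only about 2.5% of the substrate, or about 5 µM per minute, before any correction for dilution by the stop solution.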